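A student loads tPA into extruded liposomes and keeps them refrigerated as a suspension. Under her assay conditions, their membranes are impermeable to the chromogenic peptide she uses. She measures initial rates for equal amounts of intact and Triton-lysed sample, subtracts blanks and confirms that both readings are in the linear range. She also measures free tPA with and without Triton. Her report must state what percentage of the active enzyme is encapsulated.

**1. When would comparing intact and lysed samples give the wrong answer?**

It misleads when substrate reaches enclosed enzyme, as can happen in freeze-dried echogenic liposomes. Enclosed tPA then contributes to the intact rate and is scored as external. In that situation, one measures the activity that survives excess PAI-1 but vanishes with detergent plus PAI-1. Reports on those liposomes are mixed, so check substrate access whenever you adopt a new formulation.

**2. Does that concern apply to her sample?**

No, it does not. Her membranes exclude the peptide, so only external enzyme contributes before lysis. The usual comparison is valid, and she has no need for an inhibitor.

**3. How should she calculate the result?**

She first divides the free tPA rate with Triton by its rate without Triton. She divides her lysed rate by this factor to obtain the corrected total, L. With I as the intact rate, she reports **100 × (1 − I/L)**. The correction prevents a detergent effect on the enzyme from being mistaken for release.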